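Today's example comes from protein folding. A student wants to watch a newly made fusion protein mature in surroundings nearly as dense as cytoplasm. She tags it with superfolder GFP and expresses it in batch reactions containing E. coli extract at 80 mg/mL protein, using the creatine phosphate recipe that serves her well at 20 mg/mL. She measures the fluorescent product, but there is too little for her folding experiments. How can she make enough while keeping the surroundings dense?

She should raise the nucleoside triphosphates, or NTPs. Their optimum rises with extract concentration, so her familiar recipe can lose most of its yield in dense extract. Magnesium alone is unlikely to fix that. Two to three times the NTPs can recover much of it, even though high levels inhibit ordinary reactions.

First, she assays the extract's protein and calculates final mg/mL, leaving RNA out of the count.

Second, she keeps NTPs apart from the premix. Our 1× is 1 mM each of ATP and GTP, plus 0.67 mM each of CTP and UTP.

Third comes the step that matters most. Using 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium, she tests 1×, 2× and 3× at both 20 and 80 mg/mL. For the dense reaction, 2× is a good first guess.

Fourth, if yield keeps climbing, she continues toward 6×. A different energy source calls for a new grid.

Fifth, she adjusts magnesium at the winning level, including what the extract brings in. Every 1× adds roughly 3.3 mM of nucleotide that binds magnesium.

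Sixth, because dense extract glows by itself, she runs unboiled samples on SDS-PAGE and measures the fluorescent band against purified standards on that gel.

She then verifies on different days that extra NTPs help and that the optimum has moved upward. She should expect to approach her usual yield, with little gain beyond it. For faster synthesis, she can dialyze through a 10 kDa membrane against about 30 volumes of stirred feed, titrating afresh because dialysis lowers the NTP requirement.

Why does it work? That remains unsettled. Nucleotide consumption may contribute, as may ATP's ability to keep proteins soluble, so her folding controls should match the nucleotide level. The evidence covers just one extract preparation method and one reporter, which makes these numbers starting points, particularly with T7 transcription. Don't assume they carry over to purified systems.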